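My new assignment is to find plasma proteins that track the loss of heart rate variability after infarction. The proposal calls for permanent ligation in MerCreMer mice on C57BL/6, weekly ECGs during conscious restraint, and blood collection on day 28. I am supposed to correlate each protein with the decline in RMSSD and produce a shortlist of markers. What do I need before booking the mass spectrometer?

Each RMSSD value will come from the differences between successive beat intervals in a restrained mouse, so it will reflect the animal's background and autonomic state as well as its injury. In this line, C57BL/6 mice keep nearly the same variability after ligation. Hybrids with 129/Sv start higher and sink to roughly 60–80% below unoperated controls. If my mice have no real decline, I could end up ranking hundreds of proteins against noise.

Laboratories don't all agree on this, so I need the answer for our own setup. I'll look for stored ECGs from infarcted and sham C57BL/6 mice, or collect ten minutes per mouse on day 7, and compare RMSSD and SDRR. I'll need verified infarcts and enough animals for a flat result to mean something.

A clear reduction means I can book the proteomics as proposed. A flat result means trying C57BL/6 × 129 F1 hybrids with their own shams. Only about half of the infarcted hybrids will survive, so ten final plasma samples would take 20 to 25 ligations. If that pilot shows a clear fall with tolerable losses, I'll collect the discovery samples from hybrids.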